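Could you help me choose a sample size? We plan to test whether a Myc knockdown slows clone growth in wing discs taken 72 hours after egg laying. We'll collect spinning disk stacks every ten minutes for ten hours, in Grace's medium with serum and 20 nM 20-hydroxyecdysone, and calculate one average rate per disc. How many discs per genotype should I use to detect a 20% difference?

Your calculation assumes that the controls keep growing throughout a long stay outside the animal. Isolated tissue loses whatever the body did to clear inhibitory compounds, so it can slow for reasons unrelated to the experiment. When both groups approach a standstill, a real difference between them shrinks.

For your discs, the suspect is extracellular adenosine, which larvae break down with secreted enzymes. Young discs may do poorly in this medium while looking intact, and a ten-hour average would hide the plateau. You could size the experiment correctly for a 20% difference, yet miss the effect because both genotypes spent the later hours barely growing.

Settle the medium before the number. Add adenosine deaminase (ADA) to 8.3 ng/ml on the day, and record its specific activity. Experience suggests that it prolongs growth in young discs, but the size of the benefit is unknown. Run a pilot of sibling controls with ADA or vehicle from dissection, and plot hourly rates as ln(V₂/V₁)/(t₂ − t₁). Do this before trying insulin, and skip methoprene, which reportedly gave no benefit. Then choose a window in which control growth is steady, and use the variation between ADA-treated discs in that window for your power calculation.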